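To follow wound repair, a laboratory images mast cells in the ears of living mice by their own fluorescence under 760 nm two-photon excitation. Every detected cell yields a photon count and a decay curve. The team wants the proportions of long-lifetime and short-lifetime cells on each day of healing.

At fixed, safe power and matched depth, a cell yields N = rt binned photons, where r is its count rate and t is exposure. Reaching a required count Q therefore takes t = Q/r, so the dimmest group determines exposure.

In living human dermis, r(short) ≈ 2.6 × r(long), reversing the order in unsensitized cultures. Exposure just sufficient for short-lifetime cells leaves long-lifetime cells near 0.4Q, where they are easily missed.

Mice may differ, so pilot both groups. Use t = t(pilot) × Q/N(dim), set thresholds below the dim group's signal, and check whether longer, lower-threshold rescans change the proportions.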